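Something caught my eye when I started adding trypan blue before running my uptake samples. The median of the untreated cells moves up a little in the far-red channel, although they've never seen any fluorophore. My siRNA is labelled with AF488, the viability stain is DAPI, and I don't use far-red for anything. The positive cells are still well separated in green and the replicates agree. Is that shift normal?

Yes, that's normal. Trypan blue becomes fluorescent when it binds protein, emitting in the red and far-red, so the small amount on the cell surface lifts the whole population in those channels. Since you read AF488 and DAPI, your positives are well separated and your replicates agree, there is nothing to fix.

A few habits will keep the data comparable:

1. Set the green gate on untreated cells that also received trypan blue, so the backgrounds match.
2. Keep the dye concentration and the time before acquisition consistent, and don't wash it out, because quenching depends on it being present.
3. Avoid pooling these results with your earlier unquenched runs. Green intensities may be lower now because surface-bound siRNA contributes much less.

The shift would only matter if you later added a red or far-red dye such as PI, 7-AAD or AF647, in which case you should check the overlap with a trypan-only tube first.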